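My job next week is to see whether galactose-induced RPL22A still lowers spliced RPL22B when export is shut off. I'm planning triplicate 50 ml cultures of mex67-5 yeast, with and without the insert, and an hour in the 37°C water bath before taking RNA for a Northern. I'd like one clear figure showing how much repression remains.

That hour could erase my baseline, because the block depletes spliced RPL22B unaided and hides what RPL22A does. Labs' results vary, so I'll blot the no-insert cultures before and after heating first. If I could still measure a severalfold drop, I'll proceed. If the band is nearly gone, I'll try mex67-5 rrp6Δ, which makes repression visible again, next to both single mutants. Unless the deletion strengthens the band and RPL22A weakens it, I'll try less time at 37°C. If both happen, I'll collect my figure's samples while the control band is still strong.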